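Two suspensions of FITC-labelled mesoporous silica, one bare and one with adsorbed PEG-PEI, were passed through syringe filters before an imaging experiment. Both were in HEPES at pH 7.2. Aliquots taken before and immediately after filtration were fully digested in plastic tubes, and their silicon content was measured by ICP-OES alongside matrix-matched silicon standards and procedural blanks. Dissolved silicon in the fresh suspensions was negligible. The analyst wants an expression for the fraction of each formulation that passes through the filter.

These signals arise when the plasma breaks a sample into atoms and excites its silicon. Within the linear range, the reading is S = B + kC, where B is the blank, k is the calibration slope and C is the silicon concentration.

A shared calibration requires k to be the same for both formulations. That can fail when intact particles are measured by fluorescein emission, because adsorbed PEG-PEI can strongly dim the dye. Here, however, the measured quantity is silicon. The brightness of FITC appears nowhere in the equation, so the ordinary calibration serves both suspensions.

Rearranging gives C = (S − B)/k. If an aliquot was diluted by a factor D and came from a suspension of volume V, that suspension contained a silicon mass m = DV(S − B)/k.

The fraction passing the filter is therefore f = m(after)/m(before). When volumes and dilutions are equal, this reduces to f = (S(after) − B)/(S(before) − B).

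Calculate f for each formulation and compare the values directly, using replicate filtrations to estimate the uncertainty.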